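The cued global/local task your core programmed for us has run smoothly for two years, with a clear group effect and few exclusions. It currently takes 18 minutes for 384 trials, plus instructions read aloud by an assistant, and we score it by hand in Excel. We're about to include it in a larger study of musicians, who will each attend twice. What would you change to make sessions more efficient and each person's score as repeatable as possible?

For repeatable individual scores, I'd pilot a matching task alongside yours. When people are told which level to attend to, their bias typically retests at only 0.3 to 0.4, probably because it shifts with their state, so extra trials won't fix it. Matching figures to a reference with no level specified may reach 0.6 to 0.7, though that's less certain. Interleave 32 free-choice trials, scored as preference, with 32 single-match trials, scored as median correct local minus global RT. It measures a different bias, so keep the cued task if you need continuity, and streamline it:

1. Check your existing data first. Choose one primary contrast and calculate its corrected split-half reliability for the first 192, 288 and all 384 trials. Shorten if it stays around 0.8, though this only shows consistency within a visit. Local minus global RT is usually more reliable than interference or switch costs.

2. Put the instructions on screen, followed by 16 to 24 practice trials with feedback, repeated until accuracy reaches 85%. Include practice at both visits.

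3. Trim dead time. Trials average 2.8 seconds, and removing 400 ms of blank screen or feedback would save about two and a half minutes. Preserve the cue-to-target interval, since it affects what you measure.

4. Script the scoring in R or Python. Drop errors, each block's first trial and RTs outside roughly 200 to 2,500 ms, report accuracy too, and validate against old spreadsheets.

5. Use the same trial order, key mapping and viewing distance for everyone, and book both visits at a similar time of day.

Pilot both tasks twice in about 30 people and compare retest correlations. If you expect no real change between visits, average them, which lifts a reliability of 0.40 to 0.57. If switching isn't of interest, blocked instructions are quicker, though you lose comparability with your earlier data.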